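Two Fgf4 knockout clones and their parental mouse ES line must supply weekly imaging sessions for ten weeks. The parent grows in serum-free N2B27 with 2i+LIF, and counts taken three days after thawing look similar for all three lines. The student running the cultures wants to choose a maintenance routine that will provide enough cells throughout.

Each count reflects one passage's fold expansion, F, so k passages multiply the stock by F^k. If F halves, three passages leave eightfold fewer cells. Early counts therefore predict supply only if F holds steady.

Fgf4-null cells can slow severely during prolonged serum-free 2i+LIF culture, even though MEK is already inhibited. To support F, maintain them in 2i+LIF plus 10% fetal bovine serum. Because serum adds its own signals, remove it at least one day before imaging. The evidence comes from one laboratory, so keep counting at every passage.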